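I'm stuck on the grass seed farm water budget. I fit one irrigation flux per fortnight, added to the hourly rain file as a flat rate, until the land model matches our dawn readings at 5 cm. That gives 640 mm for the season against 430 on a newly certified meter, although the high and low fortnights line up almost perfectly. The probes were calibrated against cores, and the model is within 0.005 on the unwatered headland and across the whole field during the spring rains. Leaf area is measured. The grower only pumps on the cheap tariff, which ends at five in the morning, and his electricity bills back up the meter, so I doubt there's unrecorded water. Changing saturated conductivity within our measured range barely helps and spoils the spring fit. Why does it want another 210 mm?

Most likely it's the flat rate. A steady trickle can leave modeled soil drier than the same water in night pulses, even on daily average, probably because more evaporates. Pumping also ends by five, so at dawn the 5 cm soil is freshly watered and hasn't finished draining. The fit closes both gaps with extra water, and an offset of just 0.01 can shift the total by 20% or more. The bias recurs every fortnight, so the pattern is right while the total is high. The headland and spring rains have no irrigation schedule to get wrong.

The drier daily mean may not hold for every model and soil, so check yours. Run the metered 430 mm twice, once flat and once in the real pumping hours, and compare dawn moisture, daily means and the loss terms. I'd look for these, and the first two can act together:

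1. The flat run is drier even on daily means. Entered as rain, the trickle keeps the modeled leaves and soil surface wet through every afternoon, so look for higher canopy or soil evaporation. Refit with each fortnight's water confined to pumping hours.

2. The dawn readings catch the peak. The pulsed run will match them, with its dawn values above its own daily mean. The same refit fixes this, provided you sample the model at the actual reading time.

3. The probes get more water than the field average. Suspect this if the pulsed run is still too dry at dawn. Compare catch cans beside the probes with a transect across the field, and scale by the ratio.

Use the nights and hours when water actually reached the probes' part of the field, because a rotation delivers bigger, rarer doses than the pump schedule implies. The electricity supplier may have interval data giving exact pump times.

If you can't recover the schedule, log hourly for a few weeks to reveal it, or refit under several plausible night schedules and report the spread. Fitting to daily means with the water applied below the canopy, ideally including a deeper probe, should help, but a flat rate may still overestimate. Keep your original conductivity, and use 430 mm in the budget meanwhile.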